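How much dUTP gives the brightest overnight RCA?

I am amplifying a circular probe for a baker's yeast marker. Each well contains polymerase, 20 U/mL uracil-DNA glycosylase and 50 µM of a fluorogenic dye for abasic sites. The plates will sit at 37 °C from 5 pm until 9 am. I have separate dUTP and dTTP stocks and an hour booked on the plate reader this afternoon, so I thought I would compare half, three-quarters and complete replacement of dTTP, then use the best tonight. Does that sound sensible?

This afternoon's winner could contain at least 25 times too much dUTP for a 16-hour run. Heavy substitution is brightest for approximately the first 100 minutes, but after prolonged incubation the advantage tends to pass to mixes with less than about 2%. Your test would finish before that switch, and it includes none of the likely overnight winners.

If you must run samples tonight, use about 1%. Better still, swap your booking for an overnight slot and do this.

First, define f = dUTP/(dUTP + dTTP) and set up f = 0, 0.5, 1, 2, 10 and 100%. Keep the two nucleotides at 1 mM together, with dATP, dCTP and dGTP at 1 mM each. Dilute the dUTP stock beforehand so that the small additions are accurate.

Second, work out how much uracil your dye could cover. The site concentration is about f times the pool consumed. Using up 1 mM at f = 5% would already produce enough sites for all 50 µM of your dye. Treat that as bookkeeping, since it is not a measured cutoff.

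Third, seal the plate and read every ten minutes or so until 9 am. Subtract the f = 0 curve from the others and **choose on the 9 am values**. Low-f traces that continue upward while high-f traces plateau are the pattern to watch for.

Finally, try still smaller fractions if 0.5% is on top, and repeat the best setting alongside the adjacent ones in replicate.

Why would fewer sites give more light? Randomly incorporated uracils form clusters when they are plentiful, and neighboring dyes can quench each other and destabilize duplex DNA. Running out of dye or slower synthesis might also matter. The cause is not settled, and the behavior has not been established across many probes or dyes. Check the size of the benefit on your own plate, and retitrate whenever the template, enzyme, dye or nucleotide level changes.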